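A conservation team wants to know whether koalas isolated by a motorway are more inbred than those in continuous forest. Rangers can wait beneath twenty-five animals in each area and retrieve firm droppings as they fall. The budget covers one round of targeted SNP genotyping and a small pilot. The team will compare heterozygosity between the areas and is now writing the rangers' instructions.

**1. Which instruction matters most for the comparison?**

Rangers should wash each pellet before anything is frozen. They put it in a wide tube holding the kit's starting volume of lysis buffer, shake without breaking it, and remove it. Shaking is essential. The liquid is promptly frozen at −20°C and goes directly into extraction within a month.

**2. Why would freezing pellets and shaving them later weaken the conclusion?**

Although it seems to protect the host cells on the surface, it can leave most SNPs unread. Animals then fail quality filters, and those remaining share fewer loci. Poor samples can also lose one allele at a heterozygous site, which mimics inbreeding. A shaken wash can give nearly as many calls as a biopsy.

**3. What should the pilot establish?**

The supporting evidence is slim, so the team should use repeat pellets to settle one shaking time and force for both areas. They should examine missingness (uncalled loci divided by panel loci), the worst samples, the fraction passing and replicate agreement. Total DNA yield misleads because it includes microbes and food.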